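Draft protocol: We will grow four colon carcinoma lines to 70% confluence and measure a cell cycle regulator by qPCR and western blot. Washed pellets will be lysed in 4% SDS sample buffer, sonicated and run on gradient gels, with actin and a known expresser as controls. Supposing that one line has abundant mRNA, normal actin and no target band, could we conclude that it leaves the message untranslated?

Comments: The inference equates the contents of a lysate with the contents of a cell. Molecules differ in how readily they dissolve, so recovering one says little about another. Actin could look normal while a scarce regulator slips below detection, and you would mistake low output for none.

Even 4% SDS can leave a protein underreported. Adding NaCl reveals RGC-32 in seemingly negative B cells, although whether it helps your target needs checking. Before studying synthesis or decay:

1. Split each culture, including the expresser, into equal pellets.
2. Lyse with and without 300 mM NaCl, at 50 µL per million cells, sonicating and heating identically.
3. Compare equal cell equivalents on one unsaturated blot.
4. If nothing changes, report "undetectable under the conditions tested".
5. If a band reproducibly emerges, confirm it by knockdown and switch every sample to the salted buffer.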